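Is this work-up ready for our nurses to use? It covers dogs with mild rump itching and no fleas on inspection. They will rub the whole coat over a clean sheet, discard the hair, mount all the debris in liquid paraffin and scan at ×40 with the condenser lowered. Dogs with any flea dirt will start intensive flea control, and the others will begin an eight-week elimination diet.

Best answer. Not quite, and the step to examine is the one where failing to see something becomes evidence that it is absent. That is risky when there may be just one or two small objects in a crowded field. They probably get passed over because they look so much like their surroundings, while pigment bleeding outwards on a white background is hard to ignore.

Dogs with no visible fleas are just the ones likely to yield a few crumbs of dirt among plenty of scale. Your errors will run towards false negatives, and a dog with a flea problem could spend two months on a needless diet.

A careful wet-paper test picks up dirt in more dogs than microscopy does, especially at trace levels, though each catches some that the other misses. Amend the sheet so that nurses halve the debris before any oil touches it. They should sprinkle one portion on white blotting paper, add three drops of water, and read the other portion's slide during the ten minutes of drying. They then tap the paper from behind and look for reddish rings. Keep bloody crusts out, and check for scratches if only the paper is positive. One ring or one typical particle counts, and the diet starts only when both tests are negative.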